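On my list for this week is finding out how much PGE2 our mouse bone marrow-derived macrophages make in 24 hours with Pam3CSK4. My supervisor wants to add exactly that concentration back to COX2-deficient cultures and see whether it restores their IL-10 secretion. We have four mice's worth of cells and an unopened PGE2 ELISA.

A rescue means little if I overdose. In this very system, one ELISA gives notably higher values than liquid chromatography–tandem mass spectrometry (LC-MS/MS). That doesn't hold in every lab, so I need our own comparison.

All four supernatants go through both assays, as does supernatant from stimulated, indomethacin-treated cells with and without a sample-level spike of verified PGE2. Which assay is truer hasn't been established, so I'll recalibrate and rerun either if it misreads the spike. Correct spikes and matching samples clear our kit. Otherwise I'll take the add-back dose from spike-checked isotope-dilution LC-MS/MS.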